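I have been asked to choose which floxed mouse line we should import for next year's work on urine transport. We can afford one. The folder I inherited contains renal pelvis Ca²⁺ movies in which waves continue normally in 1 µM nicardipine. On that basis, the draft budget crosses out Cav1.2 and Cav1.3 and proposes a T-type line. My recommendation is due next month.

A year of breeding rests on that one treatment, so I need to know what it excludes. Cav1.3 transcripts are plentiful in this tissue, and the channel is less dihydropyridine-sensitive than Cav1.2. Had someone picked up isradipine at the same concentration, the waves might well have vanished and the budget might say the reverse. That would be shaky too, because isradipine also reaches T-type channels.

Before ordering, I will pilot nicardipine, isradipine, TTA-A2 for selective T-type block, and vehicle, with three mice each. Each drug will go from 1 nM to 10 µM by factors of ten. I will count waves and calculate propagation as 100 × distance travelled / the longest distance in that recording, keeping waves that stop early.

If both dihydropyridines suppress activity below 1 µM, an L-type line becomes a strong choice. If only isradipine does, Cav1.3 and T-type channels both stay on my shortlist. An effect of TTA-A2 would strengthen the T-type case without clearing Cav1.3. My recommendation will say that drugs only rank the candidates, and the cell-specific deletion must test the subtype.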